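Hair follicles light up in healthy mice when a fluorescent reporter reveals where OX40-Cre has acted. Yet this genetic tool is supposed to target T cells, which can consequently be held responsible for the skin's own defects. Any selective tool may reach populations left out of its original testing, and users of our separation service should allow for this.

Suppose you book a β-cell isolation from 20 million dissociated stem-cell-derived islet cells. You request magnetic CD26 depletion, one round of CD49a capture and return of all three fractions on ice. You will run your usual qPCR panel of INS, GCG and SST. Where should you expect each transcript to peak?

CD49a capture is known for collecting β cells, much as that mouse is known for targeting T cells, but this doesn't tell you what else it collects. GCG should peak in the CD26+ fraction and INS in the CD49a+ fraction. If you assume that everything else washes through, you will overestimate purity and read any captured SST as a β-cell product.

In fact, SST can peak alongside INS, because separate δ cells can be captured, amounting to roughly a sixth of that fraction. They may carry CD49a, though this is unproven. Results elsewhere are mixed, so please check your line. Stain a sparse aliquot for insulin and somatostatin, with DAPI, and count several hundred cells. Report somatostatin-only cells as a share of all nuclei and, if that is substantial, label the sample "β-enriched with δ cells".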